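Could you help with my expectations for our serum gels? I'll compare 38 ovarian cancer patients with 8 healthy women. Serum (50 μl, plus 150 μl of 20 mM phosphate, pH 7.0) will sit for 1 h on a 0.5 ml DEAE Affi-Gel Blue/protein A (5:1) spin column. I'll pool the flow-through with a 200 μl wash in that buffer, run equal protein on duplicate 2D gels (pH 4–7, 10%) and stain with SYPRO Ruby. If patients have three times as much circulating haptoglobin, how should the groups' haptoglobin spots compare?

What matters is whether haptoglobin gets through the column. DEAE Affi-Gel Blue is an anion exchanger as well as an albumin-binding resin. Haptoglobin is acidic, so at pH 7.0 in dilute phosphate it should bind, along with many other serum proteins, and your low-salt wash won't elute it. The flow-through will probably be dominated by transferrin, and equal protein loading cannot restore what was removed. Use Affi-Gel Blue without DEAE, or immunodepletion, and check haptoglobin recovery against untreated serum.

As planned, expect faint or absent haptoglobin spots in both groups, with any residual ratio an unreliable guide to the true threefold difference.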